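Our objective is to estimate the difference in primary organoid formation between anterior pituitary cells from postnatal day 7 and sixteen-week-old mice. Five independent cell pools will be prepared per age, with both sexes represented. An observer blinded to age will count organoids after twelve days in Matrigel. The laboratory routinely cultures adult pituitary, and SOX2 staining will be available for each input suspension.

Conditions: Every pool will be seeded at 10,000 cells per dome in both our routine medium and a four-factor medium, comprising the same base with RSPO1, EGF, SB202190 and cholera toxin at unchanged doses. Routine medium alone would risk a false negative, since its additional factors collectively depress organoid formation in neonates.

Primary estimate: We will report the neonatal-to-adult yield ratio in four-factor medium, with its confidence interval. The routine-medium ratio will be secondary. Domes will be averaged within pool and medium, and a mixed model will include age, medium, their interaction and a random pool effect.

Supporting estimate: Yield will also be expressed as organoids ÷ (10,000 × SOX2-positive fraction), because stem cells are more common in neonatal tissue.

Validity checks: The four-factor formulation has limited validation, so we will verify that it substantially increases neonatal counts without lowering adult counts. An adult decrease will be flagged as inflating the primary ratio. Organoids must express SOX2 and lack pituitary hormones. All fold differences will be presented as approximate and specific to the medium.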